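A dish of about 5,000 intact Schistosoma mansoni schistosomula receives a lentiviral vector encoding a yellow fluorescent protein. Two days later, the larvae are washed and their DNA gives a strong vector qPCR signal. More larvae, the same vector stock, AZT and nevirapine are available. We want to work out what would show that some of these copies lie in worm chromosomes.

Begin with what the primers count. The signal is S = P + U + I, where P is carried-over plasmid, U is unintegrated vector DNA and I is integrated DNA. We need evidence that I exceeds zero.

A drug that blocks a fraction f of integration events leaves (1 − f)I. No change can therefore mean either that I is zero or that f is near zero. In intact schistosomula, a small f is the sensible default at usual doses, so treated and untreated signals should be similar either way. Failure to activate AZT cannot be the whole explanation, since nevirapine needs no activation and behaves alike. This default rests on little evidence and allows modest inhibition, which an exploratory drug arm can look for.

It follows that the deciding tests must not involve f.

First, address P. Treat the stock with DNase and compare it with an equal dose heated at 65°C for two hours. Heat disables particles but spares plasmid. Early and late cDNA at 24–48 hours should thus fall to near background, and surviving signal points to carryover.

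Second, enrich for I. Integrated copies often lie near abundant host retrotransposons, so preamplify between those and the vector, with two independent anchor sets. After vector qPCR, compute R = preamplified copies / copies in equally diluted, unamplified DNA. R should be clearly greater for active vector.

Third, separate I from U, since both can depend on intact particles. Sequence junctions, requiring a vector end and at least 30 uniquely mapped host bases at mapping quality 30. Discard duplicates and combine sites within 250 bases.

Fourth, allow for recombination and library artifacts. Integrase joins the long terminal repeat's terminal CA directly to host DNA, so tally those junctions separately, expecting a small minority.

A heat-abolished signal plus such junctions supports I > 0 regardless of drug response. It establishes neither that all copies are intact nor that the protein is made.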